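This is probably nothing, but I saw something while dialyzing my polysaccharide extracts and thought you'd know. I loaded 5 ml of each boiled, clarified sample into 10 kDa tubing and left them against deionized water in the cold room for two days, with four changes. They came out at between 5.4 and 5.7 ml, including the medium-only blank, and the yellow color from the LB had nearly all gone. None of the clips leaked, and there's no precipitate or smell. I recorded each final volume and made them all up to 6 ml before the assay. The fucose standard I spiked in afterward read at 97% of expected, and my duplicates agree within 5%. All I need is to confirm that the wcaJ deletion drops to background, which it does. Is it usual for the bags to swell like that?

Yes, that's entirely usual, and a gain of 8 to 14% is modest. The salts and other solutes in the sample draw water into the bag by osmosis before they have time to diffuse out, which is why your medium-only blank swelled too. The yellow faded because most of the colored material in LB is small enough to pass through the membrane.

Making everything up to 6 ml has already evened out the volume differences, and your spike recovery and duplicates show that the assay is behaving. Just multiply by 1.2 if you report concentrations for the original 5 ml extracts. You can go ahead with your wcaJ result as it stands.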